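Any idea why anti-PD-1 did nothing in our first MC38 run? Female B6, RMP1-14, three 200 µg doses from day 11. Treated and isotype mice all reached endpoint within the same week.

The main suspects are a late start and an insensitive MC38 stock. By day 11, MC38 can be well past 100 to 150 mm³, and responses weaken as tumors grow. Labs differ on the cutoff, though, and 100 to 200 mm³ tumors often still respond. Your clone and dose are standard. Check the volumes at first dose: if they were well above that range, or mice reached endpoint within about ten days, timing is the likely explanation.

Next time, implant around 5 × 10⁵ cells subcutaneously and randomize at 50 to 80 mm³, usually day 6 to 8. Give 200 µg intraperitoneally every three to four days for four to six doses, with ten mice per arm. Plot individual curves, since a typical response is delayed growth with only some regressions.

If the tumors were under about 200 mm³ at dosing, suspect your MC38 stock, because sensitivity varies considerably between labs and with passage. Get a low-passage, mycoplasma-negative vial from someone whose tumors respond, and match their mouse vendor if you can. Bad antibody is less likely, but check the concentration and storage history, and replace it if either is doubtful.

The quickest way to separate these is a pilot comparing your cells with the proven stock, both treated early with fresh antibody or isotype. Add a start at 100 to 200 mm³ to find the window in your hands. If only their stock responds, switch stocks. If neither does, try anti-PD-L1 (10F.9G2, 200 µg) or add anti-CTLA-4 to establish that you can get a response.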